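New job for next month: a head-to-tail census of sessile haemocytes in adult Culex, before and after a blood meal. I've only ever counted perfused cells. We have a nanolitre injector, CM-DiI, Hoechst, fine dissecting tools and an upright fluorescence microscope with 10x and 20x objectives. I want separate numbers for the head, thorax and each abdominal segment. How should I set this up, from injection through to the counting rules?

Count the thorax and abdominal segment 1 in intact females, then fix and dissect for the rest. Cut flight muscle takes up CM-DiI and hides nearby cells. Pilot five first, since this method is best established in Anopheles. Compare fed females at 24 and 72 hours with age-matched sugar-fed siblings, about 15 per group across three batches.

Cold-anaesthetise and inject about 0.2 µl of 75 µM CM-DiI and 0.75 mM Hoechst in PBS into the anterior lateral thorax, keeping the puncture small. Mix it immediately beforehand, as the dye precipitates. Allow 20 minutes at rearing temperature and chill again. Restrain each female dorsal side up, wings aside and thorax uncompressed, and promptly count through the cuticle. Then inject 16% formaldehyde and wait five to ten minutes.

Separate the head, thorax and abdomen. Split the head lengthwise, and open the abdomen along its sides, lifting out the ovaries and gut intact because spilled blood obscures cells. Rinse gently and mount inner face up in aqueous medium.

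Map at 10x and count blind through focus at 20x. Require a DiI-labelled body around a nucleus (where nuclei are visible in intact animals), count nuclei within clumps, and exclude large pericardial and fat body cells. Assign boundary cells by nuclear position, recording dorsal, ventral and periostial counts separately.

Record obscured areas, especially near the wound, as unscorable rather than zero. Treat head, thorax and segment 1 counts as minimums, since deep cells and those under dark cuticle can be missed, and check visibility in both feeding groups. Perfuse a few spare females to check that feeding doesn't change labelling efficiency.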